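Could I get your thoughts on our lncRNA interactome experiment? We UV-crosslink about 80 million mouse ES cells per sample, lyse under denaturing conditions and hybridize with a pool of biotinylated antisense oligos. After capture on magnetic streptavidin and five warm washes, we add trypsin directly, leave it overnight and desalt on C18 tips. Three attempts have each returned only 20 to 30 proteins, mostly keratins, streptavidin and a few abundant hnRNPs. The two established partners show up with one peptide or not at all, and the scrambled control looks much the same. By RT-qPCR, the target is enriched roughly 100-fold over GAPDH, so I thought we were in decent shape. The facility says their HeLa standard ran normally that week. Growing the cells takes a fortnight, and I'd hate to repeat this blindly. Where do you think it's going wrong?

My best bet is that you have too little crosslinked material. UV links only a few percent of RNA-protein contacts at best, and RAP-MS on Xist used roughly 200 to 800 million cells per sample. Your 100-fold enrichment says nothing about yield, and could still leave the target a minor species beside rRNA.

In order, I'd consider these causes:

- Too few target molecules are recovered. At 100 copies per cell, 30% recovery and 1% crosslinking, you'd have just 40 attomoles of a partner. Aim for 500 million cells or more, banking frozen crosslinked pellets, and tile probes across the whole transcript.
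- Background is masking the signal. Trypsin digests streptavidin too, so elute with Benzonase and remove the beads first. Use SP3 cleanup, low-bind tubes and fresh reagents in a clean hood to limit losses and keratin.
- Crosslinking is weak. Check the lamp output and use about 0.8 J/cm² at 254 nm, on ice, with lids off and medium replaced by a film of PBS.

Before growing a big batch, use your existing qPCR data to calculate the percentage of input recovered, and estimate copies per cell against a transcript standard. If recovery is below about 20%, test the flow-through and washes, treating with proteinase K before extraction. Target in the flow-through suggests poor hybridization or insufficient beads, while target in the washes suggests excessive stringency.

Next, run a small UV titration, immunoprecipitate a known partner with stringent washes, and measure the lncRNA against a no-UV control. If both capture and crosslinking work, scale up, blotting a portion for that partner before submitting.

Ask the facility for a low-input method with targeted PRM for both partners, since a routine HeLa standard doesn't test attomole sensitivity. If the RNA is too scarce, switch to formaldehyde and ChIRP-MS, which recovers more protein but includes indirect binders.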